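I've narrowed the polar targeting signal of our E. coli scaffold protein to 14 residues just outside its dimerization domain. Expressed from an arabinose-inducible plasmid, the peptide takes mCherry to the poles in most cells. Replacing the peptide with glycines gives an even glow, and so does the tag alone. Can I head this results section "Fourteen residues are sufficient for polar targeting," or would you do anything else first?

Hold that heading until you have tried a strictly monomeric tag. Weak mCherry self-association may be replacing the domain you removed, and your controls show only that the peptide is necessary. Evidence for this effect is sparse, but it could account for nearly all your foci.

Build three superfolder GFP fusions with identical linkers and orientation: monomeric V206K, dimerizing V206A and dimerizing N149Y. The stock valine 206 version won't serve as your monomer. Include each free tag, and confirm that the full-length scaffold localizes with V206K.

Adjust arabinose to give similar amounts of intact protein, since concentration drives association. Record the fraction of fluorescent cells with foci, counting about 100 in each of three cultures.

If the V206K fusion localizes, keep your heading, although the peptide might self-associate. If only the dimerizing fusions localize and the free tags are diffuse, add "when dimerized" and try rescuing V206K with a leucine zipper. If only mCherry works, report tag dependence of unknown cause.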